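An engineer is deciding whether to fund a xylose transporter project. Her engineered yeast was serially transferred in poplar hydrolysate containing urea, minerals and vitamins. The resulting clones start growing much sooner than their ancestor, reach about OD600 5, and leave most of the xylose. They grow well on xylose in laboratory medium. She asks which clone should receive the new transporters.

**1. What is wrong with simply engineering the fastest clone?**
That assumes transport is limiting, although early stalling may have kept xylose use from ever being selected.

**2. Which experiment should come first?**
Repeat the evolution, feeding most lines 10 g/L yeast extract so that they grow densely and exhaust xylose. Begin each passage at no more than OD600 0.1.

**3. What settles the funding decision?**
Measure isolates' residual xylose in concentrated urea-mineral hydrolysate. Evidence is sparse, and only some may perform without extract, but one that finishes xylose could make new transporters unnecessary.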